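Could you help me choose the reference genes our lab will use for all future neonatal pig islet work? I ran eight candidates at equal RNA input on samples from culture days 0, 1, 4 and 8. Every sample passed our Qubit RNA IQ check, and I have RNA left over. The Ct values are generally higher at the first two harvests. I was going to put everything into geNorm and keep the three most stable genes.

Check the leftover RNA by electrophoresis before ranking anything. On days 0 and 1, expect an RNA integrity number (RIN) of only about 2 to 3, probably because of acinar RNase. IQ can miss damage that severe, and your late Ct values fit it. Since geNorm rewards genes that move together, it could select three that merely degrade alike.

1. Obtain a RIN for each sample on a Bioanalyzer or TapeStation.
2. Plot each candidate's raw Ct against RIN, and see where amplification starts to lag.
3. Keep samples of similar integrity, preferably RIN 7 or higher. Be cautious between 5 and 7, and remove those below 5.
4. Rank the genes on what remains. If both early harvests fail, describe the panel as tested for days 4 and 8 only, and list the RIN values and exclusions.

The case against IQ rests on little data, so plot your IQ scores against RIN as well. Keep IQ as the lab's sole check only if it reliably flags the degraded, late-amplifying samples.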